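Borrowed calibrations seem to drag predictions back toward wherever they were made. I've been reading about mouse fever experiments, where the chamber temperature that suits the standard strain overheats the C58/J strain. Its restlessness may generate extra heat, though nobody has tested that.

Then there are drugs that block mitochondrial complex I. Doses taken from human cancer lines can leave mouse melanoma cells partly uninhibited, possibly through a difference in the binding site. In both cases, the number belonged to the original material.

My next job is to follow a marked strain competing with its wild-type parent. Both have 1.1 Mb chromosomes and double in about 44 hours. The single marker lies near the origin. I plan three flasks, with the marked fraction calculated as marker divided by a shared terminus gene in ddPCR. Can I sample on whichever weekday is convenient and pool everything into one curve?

Pooling assumes that the ratio reflects only strain abundance. I'd be justifying that with fork speeds from other bacteria, my own version of the borrowed dose, and so predicting their brief replication. Ours probably takes much of a generation. The marked fraction would be overstated, and any shift in bias between harvests could pass for a fitness difference.

One origin-proximal copy can read 1.3–1.7 even at this growth rate, so an even mixture might appear 65–85% marked. I won't apply a fixed correction, since I don't know that the bias is constant. I'll divide by a single-copy gene within 10 kb of the marker, shared by both strains, in every extract. Before fixing the schedule, I'll measure native-site/neighbor and neighbor/terminus in replicate wild-type cultures at each intended sampling age, and pool only if the first ratio holds steady.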